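Can making more of a protein leave you with less to see? Pharmacologists meet this with P2Y1, a receptor that sometimes switches itself on. Cells given too many copies are already recruiting its partner, arrestin, before a drug is added, so before and after look much the same.

Microscopists meet it in amoebae, where an overproduced protein can linger at the centrosome, an organising hub that it normally visits for minutes. A timed event then looks like a fixture. For both groups, abundance conceals a change.

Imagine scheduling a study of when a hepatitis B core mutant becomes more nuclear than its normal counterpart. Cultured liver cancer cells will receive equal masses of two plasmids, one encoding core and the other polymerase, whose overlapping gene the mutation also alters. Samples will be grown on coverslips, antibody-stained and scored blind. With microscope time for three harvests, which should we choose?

Choosing times assumes that the change will be visible, but this recipe includes a hefty supplement, and such supplements can flatten a time course. Polymerase is the analogue of the extra receptor or centrosome protein, except that it disturbs another molecule. It tends to detain core in the cytoplasm, possibly within packaging complexes. The mutant could seem to diverge late, or never, whichever harvests we booked.

So first reduce polymerase plasmid to less than a fifth of the core plasmid's mass, say 250 nanograms against 1,750. That limit is a rough guide, so pilot samples without it too. Normal core can itself be nuclear at 24 to 48 hours and turn cytoplasmic as it accumulates. Follow both versions with identical doses, times and antibody, check that their protein levels are similar, and place the three harvests around the point where they part.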